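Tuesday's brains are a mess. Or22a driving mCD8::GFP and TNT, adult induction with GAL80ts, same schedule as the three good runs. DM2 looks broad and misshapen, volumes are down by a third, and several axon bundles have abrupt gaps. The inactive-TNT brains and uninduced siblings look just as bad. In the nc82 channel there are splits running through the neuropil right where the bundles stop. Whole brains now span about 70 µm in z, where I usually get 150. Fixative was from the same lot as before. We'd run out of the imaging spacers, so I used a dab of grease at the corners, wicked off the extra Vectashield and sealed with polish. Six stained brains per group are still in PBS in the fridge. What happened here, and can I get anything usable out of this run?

The brains were almost certainly crushed under the coverslip. Without spacers, wicking off the Vectashield pulled the glass down, halving their depth and tearing neuropil and axons together in every group. Exclude those slides from volume and axon scoring, since remounting won't repair them.

The brains in the fridge should be fine. Keep them dark and mount them within a few days. Make a bridge from two No. 1.5 coverslips (about 170 µm thick), fixed a few millimeters apart with polish. Equilibrate the brains in Vectashield, place them in the gap, cover, and seal with the gap still full.

Try one control first. If it spans about 150 µm with intact nc82, mount the rest. Splits at full depth would point to earlier handling damage and mean repeating the run.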